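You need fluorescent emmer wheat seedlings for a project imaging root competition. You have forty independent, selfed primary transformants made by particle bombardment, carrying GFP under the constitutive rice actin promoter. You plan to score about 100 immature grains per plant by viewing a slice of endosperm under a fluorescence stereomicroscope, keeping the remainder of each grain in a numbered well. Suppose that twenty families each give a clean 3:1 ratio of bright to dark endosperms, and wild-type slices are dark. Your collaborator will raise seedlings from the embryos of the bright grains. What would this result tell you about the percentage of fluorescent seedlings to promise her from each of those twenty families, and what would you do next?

Start with what connects the slice to the seedling. Endosperm and embryo come from separate fertilisations, but the two sperm are genetically identical, as are the egg and polar nuclei. A bright endosperm should therefore almost always sit beside an embryo carrying GFP. The endosperm being triploid changes the dose without breaking that link.

A 3:1 ratio suggests one expressing locus, with about one third of the bright grains homozygous and two thirds hemizygous. A hundred grains is enough to distinguish this from the 15:1 expected for two unlinked expressing loci. Dark wild-type slices argue against autofluorescence, and a glow from maternal tissue would not segregate. The inheritance reading is sound.

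Your collaborator, however, needs the gene to be working in roots, and you have only seen it working in endosperm. The rice actin promoter is normally active in both, which is encouraging. But bombardment often inserts several copies, some rearranged, at one locus. Such an insertion can segregate perfectly and shine in endosperm, yet be weak or silenced in the seedling, because the two tissues regulate genes differently. Calling a promoter constitutive does not guarantee its behaviour at each insertion.

Would twenty agreeing families remove that risk? They make it likely that you have useful lines, but each is a separate insertion, and all were chosen using the same tissue. None has yet told you anything directly about its roots. This matters in a competition experiment, where a dark transgenic root could be assigned to the wrong plant. Fortunately, young roots can be examined alive.

Do not promise a fluorescent percentage yet. I am confident nearly all selected embryos carry GFP, and many families will probably glow well, but some risk having few or no fluorescent seedlings. Next, germinate the numbered embryos on culture medium, score their roots beside wild type under her imaging conditions, and supply confirmed seedlings from consistently bright families.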